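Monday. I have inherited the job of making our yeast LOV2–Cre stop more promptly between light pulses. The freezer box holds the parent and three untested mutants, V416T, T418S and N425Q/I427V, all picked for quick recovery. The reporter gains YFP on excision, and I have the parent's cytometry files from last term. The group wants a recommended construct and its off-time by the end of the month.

My instinct is to reuse the old baseline, but these substitutions could easily have loosened the cage. I should expect more YFP without light, and perhaps a dead switch. The literature is thin and conflicting, so I need to look for myself.

First I'll grow all four for the same duration, splitting each between foil and LEDs. Anything leaky or unresponsive goes. Then I'll see whether survivors trail the parent with long gaps and catch up with short ones. I won't quote isolated-domain off-times, because our fusion may speed up only modestly.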